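On a quick reading, I'd have blamed failed influenza typing in pig swabs on too little virus. Yet universal primers, validated mostly on bird strains, can fail on heavily loaded swabs from which another viral gene amplifies. They probably match the swine lineages poorly. What I take from this is that a negative may only mean that the target has an unfamiliar form, and that looking at a second site can expose the mistake.

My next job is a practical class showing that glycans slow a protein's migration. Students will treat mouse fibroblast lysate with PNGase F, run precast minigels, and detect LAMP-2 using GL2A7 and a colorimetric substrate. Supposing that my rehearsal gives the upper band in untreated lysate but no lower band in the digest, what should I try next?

The exercise assumes that one probe sees both starting material and product, although a reaction can erase the feature it binds. The antibody is my primer pair and the stripped protein my swine lineage. I'd be tempted to load more, or decide that the enzyme had ruined the sample. Unlike the virologists, though, I create the variant myself, so I can compare both forms from one tube.

GL2A7 can give an empty lane after PNGase F, possibly because its epitope involves a sugar. Other labs' results are mixed, so I'll check with an identically treated no-enzyme aliquot, and probe the digest for LAMP-1 with C54H11. An intact mock signal and strong, shifted LAMP-1 would suggest lost binding. I'll then try an isoform-appropriate antibody against LAMP-2's unglycosylated tail, and give it to the class only once it shows the digested band at roughly 40–50 kDa.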